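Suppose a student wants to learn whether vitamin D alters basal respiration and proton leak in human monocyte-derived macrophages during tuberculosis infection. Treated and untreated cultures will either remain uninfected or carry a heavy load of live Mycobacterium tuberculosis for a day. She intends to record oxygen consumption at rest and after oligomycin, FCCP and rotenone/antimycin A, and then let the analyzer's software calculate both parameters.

**What will go wrong?** FCCP pushes the infected cells' final reading above baseline. The software subtracts it as background, making both parameters negative.

**Could NADPH oxidase be consuming the extra oxygen?** That is my guess, though another host oxidase or the bacteria would also fit.

**What should she do?** She should give all four conditions matched wells that receive oligomycin and rotenone/antimycin A but never FCCP. Within each condition, she should subtract those wells' final rate from baseline for basal respiration, and from the post-oligomycin rate for proton leak.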